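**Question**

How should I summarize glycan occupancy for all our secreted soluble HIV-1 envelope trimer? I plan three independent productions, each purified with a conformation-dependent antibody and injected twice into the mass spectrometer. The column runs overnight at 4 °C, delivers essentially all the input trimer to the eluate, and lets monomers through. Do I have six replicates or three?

**Best answer**

Before averaging, ask whether the purified material can speak for the harvest. Capture skews a measurement when it leaves behind an unusual share of the target. With this protein, selective antibodies can overstate occupancy by around 20 percentage points, even at distant sites, which is why tag capture and size exclusion are normally advised.

That requires some trimer to be lost, and you recover essentially all of it. The escaping monomers are outside your question.

So analyze the eluates as planned, with three replicates. Calculate each site's occupancy per injection, average the two injections, and report the mean and standard deviation across productions.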